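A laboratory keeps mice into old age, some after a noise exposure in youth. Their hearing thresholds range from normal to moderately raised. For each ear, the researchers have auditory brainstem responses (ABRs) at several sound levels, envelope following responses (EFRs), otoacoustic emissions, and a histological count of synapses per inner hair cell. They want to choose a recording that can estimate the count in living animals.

**Which ABR measure should they try first, and why?**

They should try wave 1 amplitude at 60 dB SPL, averaging longer if it is faint. An 80 dB tone is tempting because it should lessen outer hair cell effects. Yet when synapse loss is widespread, the 60 dB amplitude predicts counts better, even with unequal thresholds. Growth slopes bring no improvement.

**How should they build and check the estimate?**

They should fit synapses = b0 + b1 × amplitude at matching frequencies, treating 60, 70, and 80 dB separately. Repeated ten-fold cross-validation, grouped by mouse with the level chosen inside training folds, should give lower root-mean-square error than the mean count or emissions alone. This check matters because support comes from one strain and does not extend to fresh, focal damage.

**If the EFR beats the 80 dB ABR, is it the better test?**

That does not follow, because the loud stimulus handicaps the ABR. At 60 dB, expect wave 1 to roughly equal the best EFR, erring by about two synapses.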